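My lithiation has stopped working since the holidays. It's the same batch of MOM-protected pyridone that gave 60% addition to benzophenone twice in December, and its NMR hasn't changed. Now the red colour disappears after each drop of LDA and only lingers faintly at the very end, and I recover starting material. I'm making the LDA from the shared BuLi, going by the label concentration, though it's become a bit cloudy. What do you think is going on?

You are probably short of active base because the shared BuLi has deteriorated over the holidays. Cloudiness fits exposure to air or moisture, and the label concentration is no longer reliable. However, colour that forms and then vanishes also means something is consuming your anion, most likely water. Weak LDA may barely clear that background moisture by the end, leaving almost nothing to react with benzophenone.

Titrate the BuLi in duplicate against diphenylacetic acid or N-benzylbenzamide. If it is only modestly low, correct the volume, but replace it if it is far below the label or has much sediment. Make fresh LDA with about 1.1 equivalents of dry diisopropylamine per BuLi, allow 15 minutes at 0 °C, and then follow your December conditions.

If the titre is fine, suspect the THF next, followed by wet amine or substrate, then an air leak. Use freshly dried THF, distil the amine from calcium hydride, and replace the septa. Evaporate the pyridone from toluene and dry it under vacuum, since absorbed water is easily overlooked by NMR.

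On the repeat, note when the red persists, which should be within the first few drops. The volume added before then estimates how much base you are losing. Before adding benzophenone, quench an aliquot into deuterated methanol to confirm lithiation.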